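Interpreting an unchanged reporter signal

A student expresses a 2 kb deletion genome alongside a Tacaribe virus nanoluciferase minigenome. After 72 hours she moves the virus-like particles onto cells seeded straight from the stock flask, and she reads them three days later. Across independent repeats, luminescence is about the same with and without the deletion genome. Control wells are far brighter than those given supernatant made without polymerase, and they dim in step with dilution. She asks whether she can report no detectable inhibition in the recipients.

She can. A negative result deserves suspicion when recipient cells have been given plasmids for nucleoprotein (NP) and polymerase (L). Deletion genomes probably inhibit by competing for these proteins, and an extra supply can hide their effect even when less minigenome has been packaged. In that situation, the transfer should be repeated on untransfected cells.

Her recipients came directly from the stock flask, so they have no such supply. Her controls also show that the signal is above background and responds to the amount of material delivered. The ordinary analysis therefore applies.

For each independent experiment, subtract the no-polymerase background from both readings, then divide the signal with the deletion genome by the signal without it. Calculate the mean and confidence interval of the log ratios, and convert them back to the original scale. She should report no detectable inhibition for this construct, minigenome and time point, giving the interval to show how large an effect could have been missed.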